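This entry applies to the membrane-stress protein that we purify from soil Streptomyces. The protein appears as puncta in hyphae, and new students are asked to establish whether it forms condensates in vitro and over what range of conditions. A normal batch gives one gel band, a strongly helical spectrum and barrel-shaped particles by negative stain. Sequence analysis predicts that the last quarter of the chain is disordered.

1. Determine how much urea opens the barrels. Crowding whole barrels can yield aggregates and a false negative, because assembly may tie up the disordered region. Select the minimum that gives small particles by light scattering while circular dichroism still shows a folded core. Stop if no such window exists.
2. Put the protein into urea first, so that PEG and salt encounter separate subunits.
3. Hold urea at the selected level to keep them separate. With premix fraction f, the crowder solution needs (final urea − f × premix urea)/(1 − f). A 4 M premix at f = 0.6 needs a 1.5 M partner to finish at 3 M.
4. Begin near 30 µM protein, 100 mM NaCl and 10% PEG 8000. Inspect microscopically after fifteen minutes, alongside samples lacking urea, PEG or both, as cloudiness cannot distinguish spheres from clumps.
5. Repeat without urea on a barrel-defective mutant, which distinguishes the effect of disassembly from that of denaturation.
6. Use that mutant to map protein and salt concentrations, because urea probably shrinks the range in which droplets appear.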